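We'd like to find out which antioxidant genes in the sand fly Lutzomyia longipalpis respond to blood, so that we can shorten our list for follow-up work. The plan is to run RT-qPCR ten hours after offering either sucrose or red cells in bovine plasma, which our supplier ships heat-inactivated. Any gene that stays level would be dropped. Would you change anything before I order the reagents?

Order unheated plasma and heat half yourself, at 56°C for 30 minutes. In tiger mosquitoes, heating human plasma alters hundreds of genes at six hours, so a heated meal can conceal a response to blood. Whether sand flies on bovine plasma share this sensitivity is something your experiment needs to test. Mix both portions with the same washed cells, feed them alongside sucrose to one cohort, and compare the two meals directly. Report each separately, and keep any gene that responds to either meal on your list.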